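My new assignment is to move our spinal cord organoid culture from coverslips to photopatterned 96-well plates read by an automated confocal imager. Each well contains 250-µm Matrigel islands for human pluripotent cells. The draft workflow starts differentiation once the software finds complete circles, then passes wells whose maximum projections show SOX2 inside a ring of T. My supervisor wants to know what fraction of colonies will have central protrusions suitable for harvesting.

A quick yield estimate from this workflow would count domes as successes. Waiting for complete circles selects the very colonies that rarely protrude, and those colonies usually still put SOX2 in the middle and T outside. A top-down projection then discards the height information that would expose the problem.

The change that matters most is the starting rule. I will have the imager divide cell-covered area by printed island area, using the known pattern outline so that bare matrix is included. A well is ready when most islands have reached about one half or more and are still unfilled. After plating aggregates, I will feed the next morning and scan that afternoon. Wells that are already full will be replaced with more lightly seeded ones. If our dispenser requires single cells, that will need separate calibration.

Ready wells will get 10 µM SB431542 plus 3 µM CHIR99021, renewed every day for three days. I expect distinct centers and edges on the second day and vertical growth on the third.

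Next, I need to keep the z-stacks and reslice them from the side. A colony passes only if a localized protrusion stands above a flat base. One continuous arch from edge to edge is a dome, whatever its markers show. Correctly stained domes will tell me to start sooner or plate less. Broad doughnuts will send me back to the pattern dimensions, because they belong to 500–700 µm islands, whereas central protrusions belong to 200–350 µm islands.

I cannot assume an exact threshold, since the support is mostly qualitative and from one cell line. I will assign wells to approximately 50%, 70% and 90% coverage, add confluent controls, and choose by day-three protrusion frequency and height.

For harvesting, I will lift passing colonies gently without enzymes and give each its own low-attachment well, with 20 ng/mL bFGF for six days.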